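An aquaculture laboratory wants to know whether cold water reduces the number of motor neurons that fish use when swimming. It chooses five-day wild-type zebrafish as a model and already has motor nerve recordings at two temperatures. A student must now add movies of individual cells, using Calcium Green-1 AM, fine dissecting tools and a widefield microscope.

**How should she load the cells?** She should anesthetize the larva, skin both flanks at midbody, bathe the intact muscle in 50 µg/mL dye for a full hour in darkness, and wash.

**Why not uncover the nerves first?** Uptake probably occurs through motor axons within muscle. Dissection could sever them and expose interneurons to dye.

**How selective should labeling be?** Most local motor neurons should load, with little sensory labeling and roughly one labeled cell in twenty off target. Evidence is thin and indirect, so she should check using Rhod-2 AM in fish with GFP-marked motor neurons.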